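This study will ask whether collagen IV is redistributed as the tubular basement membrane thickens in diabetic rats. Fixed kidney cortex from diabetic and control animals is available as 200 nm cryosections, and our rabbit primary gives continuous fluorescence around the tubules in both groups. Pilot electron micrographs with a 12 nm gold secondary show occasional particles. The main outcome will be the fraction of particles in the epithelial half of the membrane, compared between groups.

The outcome requires enough specific particles from each animal, so labeling will be settled before groups are compared. Gold secondaries can label dense matrix sparsely despite good fluorescence, and fractions calculated from occasional particles would be mostly noise.

Sections will therefore receive rabbit primary, an unconjugated goat anti-rabbit bridge, and 12 nm gold anti-goat, with washes between layers and IgG-free BSA as the block. The bridge is intended to reach primaries that gold cannot and to supply more accessible binding sites.

Because support for this approach is qualitative and limited, we will verify it against two-layer labeling, using particles per micrometer of membrane. Bridge concentration will be titrated against no-primary and no-bridge controls and then held constant. An exposed surface antigen will help separate reagent failure from poor access.

For each animal, we will divide particles in the epithelial half by all particles in the membrane, and compare groups with the animal as the unit. Since the bridge adds up to roughly 10–15 nm, displacements of only 10–20 nm will not be interpreted.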